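A mass spectrometrist needs to allow for how many cells went into each tube, and so expresses the lipid PIP2 relative to another, PI. Unfortunately, prolonged knockdown of PIP2 synthesis can reduce PI as well. Nobody knows why, but depleted cells then look normal.

A biochemist catches one protein with another on beads, and divides catch by recovered bait. But good binding can help bait survive washing, so poor binders get smaller denominators and look better than they are. Both scientists are using a ruler that the experiment stretches.

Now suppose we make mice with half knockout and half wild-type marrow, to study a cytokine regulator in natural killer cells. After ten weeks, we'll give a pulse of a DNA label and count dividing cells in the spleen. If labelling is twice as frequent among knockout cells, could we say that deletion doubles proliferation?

Our ruler, our PI or bait, is the wild-type population, and it shares a limited cytokine supply with the knockout. You would get the same result if knockout division stayed put and wild-type division halved. Neighbours do slow down beside HVEM-deficient B cells, which gives us grounds for suspicion here, though no verdict.

So build equally many littermate:wild-type chimeras, with the same reference marrow, markers, proportions and dose. Don't just subtract one gap from the other, because any neighbour effect survives that. Ask whether knockout cells label more than littermate cells, and whether their partners label less than the littermates' partners. Only the first comparison can show that the knockout cells sped up.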